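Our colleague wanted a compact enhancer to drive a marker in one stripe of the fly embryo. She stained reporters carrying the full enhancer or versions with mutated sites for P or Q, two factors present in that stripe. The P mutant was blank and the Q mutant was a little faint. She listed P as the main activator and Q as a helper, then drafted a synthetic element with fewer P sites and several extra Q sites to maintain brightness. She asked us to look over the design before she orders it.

The order should wait for one more reporter, with both sets of sites mutated. The design assumes that P and Q activate, but her stains would look the same if Q were a strong repressor that P holds in check. Removing Q sites would then change little, and removing P sites would let Q silence the stripe. Trading P sites for Q sites could give her a dead element.

She should proceed as follows.

1. Check the substitutions against overlapping predicted and footprinted sites, then combine them in one construct, even though the P mutant is already blank.

2. Stain the intact enhancer, both singles and the double in one batch. Divide the peak of each stripe by a co-stained reference. Scaling embryos to their own maxima would conceal changes in overall level.

3. Calculate Q mutant minus intact, and double minus P mutant. The second difference matters most. If it is clearly positive while the first is about zero or slightly negative, the Q sites repress and the P sites block them, perhaps also activating. If both are positive, Q behaves as an ordinary repressor. Without rescue, P remains a plausible activator, although it could oppose an untested repressor.

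4. Inspect the width of any restored stripe, since broadening may mean another repressor's site was damaged.

5. If there is rescue, misexpress Q ventrally with all four reporters. In each embryo, subtract the normalized peak in unexposed cells from that in exposed cells, and compare with control embryos by a rank test, using roughly 10 to 25 per group. Repression should emerge without P sites and vanish when Q sites are also lost. A persisting response is probably indirect.

Rescue would be a reason to drop the extra Q sites. Even without it, slight dimming is weak grounds for adding them, because small decreases can depend on the fragment tested.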